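The G42 mouse line is meant to guide an electrode to fast-spiking inhibitory neurons by making them fluoresce. In neocortex it does. In piriform cortex, an olfactory area, the glowing cells fire more slowly and need far less current, so treating them as typical fast-spiking cells misdescribes the class. What a reporter selects has to be established region by region.

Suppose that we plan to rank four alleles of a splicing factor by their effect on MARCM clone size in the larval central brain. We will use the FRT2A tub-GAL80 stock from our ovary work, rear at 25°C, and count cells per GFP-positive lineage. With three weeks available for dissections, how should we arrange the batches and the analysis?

We too would be carrying a reporter into new territory, with the ovary as our neocortex. Central brain neuroblasts often switch off intact tub-GAL80 and transmit that state to their daughters, a background not detected in gonads. The resulting lineages are green yet heterozygous. They pull each allele's mean towards normal, and unequal contamination could scramble the ranking. Unlike the piriform neurons, which betray themselves by their firing, they can pass for mildly affected mutants, so the schedule must allow for direct genotyping.

1. Include all four alleles and a wild-type FRT control in every batch, matching food, age and temperature.
2. Leave some siblings from each cross unshocked, and count their neuroblast clones per lobe, zeros included.
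3. Reserve a channel for a GAL4-independent marker distal to the FRT on the GAL80 arm. True clones lose it.
4. Assign genotypes before counting cells, blind to phenotype.
5. Rank alleles on verified clones only, reporting background and verification failures for each.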